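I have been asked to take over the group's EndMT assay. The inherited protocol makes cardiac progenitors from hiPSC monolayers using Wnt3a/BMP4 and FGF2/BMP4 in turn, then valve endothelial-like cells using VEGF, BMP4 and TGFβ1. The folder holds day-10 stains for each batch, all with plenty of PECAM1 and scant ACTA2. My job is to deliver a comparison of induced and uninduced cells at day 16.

What I need is a control that is still endothelial on the last day, and nothing in this folder shows that. BMP4 and TGFβ1 encourage the very transition I am measuring. Cells made with them can pass these stains and then slide toward mesenchyme, hiding my effect. Without proof of stability, I should rederive.

These progenitors ought to need only VEGF. I'll replate on day 4 at 100,000 cells/cm² on Matrigel, in E6 with 100 ng/mL VEGF-165 and one day of 10 µM Y27632, then feed on alternate days. Induction will run from day 10, swapping VEGF for 100 ng/mL FGF2 and 50 ng/mL TGFβ1. I won't economize on the controls' VEGF, because I don't know that less would hold them.

Since findings elsewhere are mixed and drift has no fixed schedule, I'll stain spare uninduced wells on days 10, 13 and 16. I'll accept our line only if PECAM1, nuclear NFATC1 and cobblestone morphology persist, and COL1A1, POSTN, CDH2 and TWIST1 stay near baseline by qPCR.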